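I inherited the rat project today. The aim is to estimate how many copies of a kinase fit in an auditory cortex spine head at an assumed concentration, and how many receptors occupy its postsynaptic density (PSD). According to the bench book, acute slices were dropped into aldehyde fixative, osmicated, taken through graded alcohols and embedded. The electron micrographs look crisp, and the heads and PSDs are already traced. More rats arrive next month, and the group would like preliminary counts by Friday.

My two counts depend on structures that may have responded differently to processing. Immersion fixation followed by ordinary dehydration can take nearly half a head's volume while sparing its PSD. Crisp membranes don't rule that out. If it happened here, the tracings would give me barely half the kinase copies. Expanding the whole spine would repair that count but give me about 50% too many receptors, and the shrinkage of the whole slice might describe neither structure.

For Friday, I'll multiply head volumes by 1.81, head areas by 1.49 and head diameters by 1.22. PSDs stay as traced. I won't enlarge the necks, since those can be thinner after freezing. I'll show raw and adjusted counts together so we can see which conclusions move.

Those numbers are only placeholders. They apply to young mouse somatosensory slices, their support is thin, and other labs' results are mixed. Perfused adult cortex may need no head adjustment at all. I need to check our rats and our protocol directly.

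When the animals arrive, I'll send half of each one's slices through the bench book procedure. The rest will be high-pressure frozen within minutes of dissection and freeze-substituted. Layer, resin and cutting orientation must match.

For each preparation I'll sample around 300 profiles at random, accepting those with a PSD, a facing bouton full of vesicles and no mitochondria. I'll record head cross-sectional area and PSD length along its curve. Then I'll multiply the fixed areas by trial values of k and keep whichever gives the lowest χ² against the frozen histogram. Assuming isotropic shrinkage, diameters get √k and volumes get (√k)³. PSD lengths get their own comparison.

If the tails won't line up, a single factor won't do. I'll also compare estimates between rats, and call the results near-native, since slicing itself can cause swelling.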